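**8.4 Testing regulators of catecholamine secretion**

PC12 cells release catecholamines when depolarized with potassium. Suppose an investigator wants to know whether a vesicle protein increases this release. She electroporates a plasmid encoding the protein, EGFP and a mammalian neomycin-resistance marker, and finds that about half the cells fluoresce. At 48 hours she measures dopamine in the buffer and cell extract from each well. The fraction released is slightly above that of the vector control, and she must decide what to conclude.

The measurement understates any effect, because cells without plasmid secrete too. With half the cells expressing, about half the difference disappears, and extra replicates cannot restore its size.

Brief G418 selection may help. In electroporated RBL-2H3 mast cells, a single day can raise the expressing fraction from about half to nearly nine tenths, well within the life of a transient transfection. Support is limited to that line and one laboratory, and the speed is unexplained. PC12 cells therefore need their own pilot.

1. Verify that both test and control plasmids carry the resistance cassette.
2. Electroporate at least double the normal number of cells, using settings established for PC12.
3. Culture them for 24 hours in complete medium without G418, allowing resistance to develop.
4. Apply G418 between hours 24 and 48. Try the RBL-2H3 dose, 0.6 mg/ml, alongside higher and lower doses and an untreated dish.
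5. Measure the fluorescent fraction of live cells by flow cytometry, calling it p without drug and q with drug. Reduced dilution should enlarge the effect by about q/p. Relative yield is about p/q if expressing cells are unharmed, but count the survivors.
6. Confirm by western blot that there is more transgene product per microgram of lysate.
7. If enrichment succeeds, treat fresh test and vector transfections identically at the chosen dose. Wash away dead cells at 48 hours and assay equal viable numbers.
8. Divide dopamine in the buffer by dopamine in buffer plus extract, for both resting and stimulated wells of each construct.

Selected controls must retain low resting release and a good potassium response, and a negative result is credible only if a known enhancer works. If no tolerated dose enriches within the day, use a single-cell secretion assay that identifies transfectants.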